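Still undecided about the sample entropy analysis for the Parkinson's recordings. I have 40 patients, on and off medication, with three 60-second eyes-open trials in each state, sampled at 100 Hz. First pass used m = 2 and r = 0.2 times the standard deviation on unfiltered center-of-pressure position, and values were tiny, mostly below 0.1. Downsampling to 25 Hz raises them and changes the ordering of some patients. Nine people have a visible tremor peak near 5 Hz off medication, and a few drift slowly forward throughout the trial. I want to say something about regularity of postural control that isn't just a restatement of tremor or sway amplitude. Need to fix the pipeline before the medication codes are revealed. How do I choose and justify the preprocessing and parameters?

I'd analyze a detrended signal with the tremor band removed, at a lower sampling rate. Your tiny values are expected: at 100 Hz, neighboring samples are almost identical, and drift inflates the standard deviation and hence r. Downsampling changes the timescale being measured, so some reordering is expected too.

For the primary analysis, linearly detrend every trial, apply a zero-phase fourth-order Butterworth low-pass at about 3 Hz, and resample to 10 Hz. Keep m = 2 and r = 0.2 times the processed trial's standard deviation. Analyze the two directions separately, name anteroposterior as primary, and average the three trials. Check that the nine tremor peaks are gone, steepening the filter if necessary. This leaves 600 points per trial, which is modest but workable, and limits your claim to slow sway. If the drift is curved, use a 0.05 Hz high-pass for everyone.

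Justify the choices without reference to medication. Try m of 2 and 3 and r from 0.15 to 0.3, checking for adequate match counts and good reliability across repeats. The most persuasive check is to add a realistic 5 Hz oscillation and drift to clean recordings and show that entropy barely moves. Keep your primary settings unless they fail these checks.

Prespecify a mixed model of medication state with a random intercept for patient, reported with and without log sway amplitude and tremor power as covariates. Repeat it without the nine, and flag dyskinesia if it was recorded, since it can survive your filter on medication. Comparing against phase-randomized surrogates will show whether entropy adds anything beyond the power spectrum.

If faster corrections matter, add multiscale entropy from the 25 Hz data as a secondary analysis, accepting that fine scales include tremor. Entropy of velocity handles drift well but amplifies tremor and noise.

Finally, timestamp the plan and code before unblinding, and disclose that visible tremor already hints at some patients' medication state.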